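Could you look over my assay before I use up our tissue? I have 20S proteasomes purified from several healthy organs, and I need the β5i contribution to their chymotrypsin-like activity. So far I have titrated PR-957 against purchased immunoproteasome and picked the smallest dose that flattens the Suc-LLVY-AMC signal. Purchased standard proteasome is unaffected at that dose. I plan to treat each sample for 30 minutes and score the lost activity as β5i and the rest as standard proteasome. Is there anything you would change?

I would change how you pick the dose. Your two controls leave out the β5i particle that is hardest to inhibit, the single intermediate β1–β2–β5i. Intermediates are common in organs such as liver, kidney and small bowel. At your dose this one may keep working, and you would score it as standard proteasome. Here is my plan.

First, get that reference. Purify 20S from standard-proteasome cells that strongly overexpress β5i, and check by mass spectrometry or blotting that β5 is entirely replaced. Add the double intermediate, β1i–β2–β5i, to complete the set.

Second, run all four references beside your samples over roughly 10 nM to 10 µM PR-957, with the same enzyme concentration and pre-incubation throughout. Express each point as I = 1 − treated rate/vehicle rate. The evidence for the lower sensitivity is thin and comes from engineered cells, so this run is also your own test of it.

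Third, move to the dose that shuts down the single intermediate while leaving standard proteasome active. Try 1 µM for 30 minutes at 37°C, but follow the curves, since going too high will hit β5. If you cannot meet both conditions, use the dose where those two references differ most.

Fourth, calculate (I_sample − I_standard)/(I_reference − I_standard), which assumes that activities add. Quote a range, with the low end calculated from immunoproteasome and the high end from the single intermediate.

Finally, immunodeplete β5i from some spare sample and repeat the assay. If the resistant activity shrinks, it was not all β5. Until you know, allow for both sources in your write-up.

Should the new reference be out of reach, go as high as you can without touching standard proteasome and call your figure a minimum. Watch for samples that keep losing activity after immunoproteasome is blocked but before standard proteasome responds, as that suggests intermediates. I would keep your original dose only where single intermediates are known to be absent.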